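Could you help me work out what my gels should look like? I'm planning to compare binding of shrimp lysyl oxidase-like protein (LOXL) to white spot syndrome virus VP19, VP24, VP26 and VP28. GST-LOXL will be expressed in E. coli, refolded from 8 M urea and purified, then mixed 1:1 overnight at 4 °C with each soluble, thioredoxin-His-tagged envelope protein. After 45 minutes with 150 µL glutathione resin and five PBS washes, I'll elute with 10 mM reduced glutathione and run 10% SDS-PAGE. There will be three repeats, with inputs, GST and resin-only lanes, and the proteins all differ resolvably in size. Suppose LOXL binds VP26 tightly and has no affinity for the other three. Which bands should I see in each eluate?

The VP26 eluate should show two main bands, GST-LOXL and thioredoxin-His-VP26, each matching its input lane. The VP19, VP24 and VP28 eluates should show GST-LOXL alone. The GST controls should show only GST, at about 26 kDa, and the resin-only eluates should be essentially blank.

Glutathione resin captures GST-LOXL in every mixture. Tightly bound VP26 stays with it through five washes and comes off with it in glutathione, while the other three proteins wash away. SDS then separates the complex into its components. Remember that the tag makes each envelope protein run roughly 15 to 20 kDa above its untagged size.

Could the tags produce that second band? All four envelope proteins carry the same thioredoxin-His tag, so if it stuck to LOXL, you would expect all four to come down. If GST or the resin captured VP26, it would appear in those control lanes. Your design therefore covers both possibilities, and VP26 eluting only with GST-LOXL across the three repeats would indicate selective binding to LOXL.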